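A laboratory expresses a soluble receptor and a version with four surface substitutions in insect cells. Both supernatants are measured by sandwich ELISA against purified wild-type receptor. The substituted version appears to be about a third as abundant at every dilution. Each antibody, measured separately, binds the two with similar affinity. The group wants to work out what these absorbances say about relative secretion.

Let wild type at concentration c give signal f(c). Signal requires capture followed by detection of the captured molecule. Separate affinities do not measure that second event, which capture might affect by changing a distant epitope.

Suppose the variant therefore behaves like r times as much wild type. Its signal is f(rc), and inverting the wild-type curve returns rc.

Dilute by d, and the assay returns rc/d. Multiplying back gives rc every time, so dilution linearity holds for any r. Also, log(rc) = log r + log c, so the curve merely shifts sideways on a logarithmic axis and stays parallel. These data cannot separate one third the secretion from one third the response.

Separating them requires a known c. Purify both receptors from the same insect cell process, quantify them by A280, and titrate them together in blank supernatant. Fit four-parameter logistics, then calculate r = apparent / known concentration. If r is constant, true concentration equals reading / r. Reading the variant against its own curve avoids that assumption. Verify spike recovery before attributing any remaining difference to secretion.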